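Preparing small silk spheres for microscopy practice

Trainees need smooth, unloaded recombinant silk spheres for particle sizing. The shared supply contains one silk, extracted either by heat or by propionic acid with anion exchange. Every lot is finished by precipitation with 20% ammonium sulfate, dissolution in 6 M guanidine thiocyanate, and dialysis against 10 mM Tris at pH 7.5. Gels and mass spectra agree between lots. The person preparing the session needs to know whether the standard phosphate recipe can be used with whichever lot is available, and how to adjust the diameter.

Extraction history matters for size when acid-purified silk goes into sphere formation without passing through guanidine. Such material can produce larger, porous particles. Here, every lot receives the guanidine treatment that removes this difference, and size and appearance are all that the session requires. Use the available lot and follow the standard recipe.

1. Choose a lot with enough protein for the whole session and measure its concentration. Concentration is the ordinary control over diameter, so an accurate value makes the preparation repeatable. There is no need to compare extraction routes or reprocess the stock.

2. Dilute the silk to the usual working concentration with 10 mM Tris at pH 7.5. Using the dialysis buffer avoids changing the pH or salt content along with the amount of protein.

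3. Add one volume of silk to ten volumes of 2 M potassium phosphate at pH 8. The concentrated phosphate drives the protein out of solution as spheres. Mix in the same way each time, because mixing also affects size.

4. Collect the particles by centrifugation and wash them with water. Leftover phosphate crystallizes on drying and can obscure the surfaces that trainees need to see. Resuspend the pellet thoroughly so that individual spheres can be distinguished.

5. Dry a small sample and inspect it by electron microscopy. Measure diameters across several fields, since a single patch may not represent the batch. Expect similar size and smoothness from either source at the same concentration.

6. If the spheres are too large, lower the silk concentration and repeat. Leave the phosphate ratio and mixing unchanged so that the effect of the adjustment is clear.

7. Label the suspension with its lot, starting concentration, and measured diameter, so that the next person can reproduce it. The batch is then ready for sizing practice.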